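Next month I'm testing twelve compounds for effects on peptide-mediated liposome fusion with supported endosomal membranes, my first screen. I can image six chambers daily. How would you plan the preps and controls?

I would run four compounds daily, plus a vehicle control and a known inhibitor or peptide-free control. One pass then takes three days, and three passes with independent endosome preps take nine. Reshuffle compound order each pass and normalize to that day's vehicle, since fusion can decline as a prep ages.

Make one prep per pass and keep it at 4 °C, forming membranes as needed. Endosomes can last up to two weeks that way, but confirm this for your peptide in a pilot. Avoid freezing, which can leave membranes that dock particles without fusing, mimicking inhibition. If you must freeze, try snap-freezing a small portion with about 250 mM sucrose and validate appearance and fusion against unfrozen material.

Start at 10 µM with matched DMSO at 0.5% or less, using one peptide lot. Score fusion per docked liposome, aiming for several hundred per chamber. Reserve three more days for dose responses and for checking hits for dye quenching and peptide-independent membrane disruption.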